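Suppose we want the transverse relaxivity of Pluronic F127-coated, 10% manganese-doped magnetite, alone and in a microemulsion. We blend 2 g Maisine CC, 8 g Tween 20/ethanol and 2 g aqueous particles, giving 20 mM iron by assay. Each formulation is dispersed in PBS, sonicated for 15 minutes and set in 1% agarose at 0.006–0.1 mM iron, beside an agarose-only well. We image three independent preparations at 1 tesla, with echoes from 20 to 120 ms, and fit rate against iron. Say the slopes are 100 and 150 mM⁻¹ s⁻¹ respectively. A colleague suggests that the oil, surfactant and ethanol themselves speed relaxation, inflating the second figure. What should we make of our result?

We should take the result at face value: the particles have about 50% higher transverse relaxivity in the microemulsion formulation, provided that the gap comfortably exceeds the scatter among our three preparations. Direct relaxation by the oil, surfactant and ethanol is far too weak to explain it.

Our colleague's suggestion deserves a calculation, because these ingredients are diluted in step with the iron. Any contribution from them would enter the slope, and the agarose-only well would not remove it. However, going from 20 mM to 0.1 mM iron is a 200-fold dilution, so even our most concentrated well contains only about 0.4% of these ingredients combined. In that well, the two slopes imply added relaxation rates of 10 and 15 s⁻¹. The ingredients would therefore have to supply 5 s⁻¹, which is comparable to the entire relaxation rate of the agarose gel. Mobile, diamagnetic molecules at that concentration should add roughly a tenth of a reciprocal second or less, and their own protons contribute very little of the signal.

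A more plausible explanation is that the formulation changes how the particles are grouped, since modest clustering strengthens the dephasing of water diffusing nearby, although the slopes alone do not establish that mechanism. We can report 100 and 150 mM⁻¹ s⁻¹, with their uncertainties, as the relaxivities per unit iron of the two formulations in 1% agarose at 1 tesla.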